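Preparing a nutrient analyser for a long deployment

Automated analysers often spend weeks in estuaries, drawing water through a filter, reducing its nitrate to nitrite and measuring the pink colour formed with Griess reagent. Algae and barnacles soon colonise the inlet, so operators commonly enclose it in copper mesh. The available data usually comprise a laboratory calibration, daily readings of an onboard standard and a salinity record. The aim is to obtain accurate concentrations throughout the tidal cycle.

A record accepted on the strength of its standards could understate nitrate by anything from a fifth to nine tenths while still showing convincing tides. Copper dissolves from the mesh and travels with the sample. As Cu(I), it appears to catalyse destruction of the diazonium intermediate before dye can form, although this mechanism is inferred. An onboard standard that bypasses the inlet escapes the loss.

Vanadium(III) reductant generates Cu(I) itself and suffers from about 2 µM copper upwards. Cadmium systems tolerate abundant Cu(II), but estuarine thiols and chloride apparently hold leached copper as Cu(I). They can therefore pass checks with clean standards or Cu(II) spikes and still fail afloat. The copper coating on a cadmium column offers no reassurance, since the cadmium corrodes first and should keep it metallic.

Of the following steps, the first matters most.

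1. Build the inlet from a polymer filter, such as 0.45 µm polyethersulfone, with a plastic holder and guard. Exclude copper, brass, bronze and copper paint. No safe distance is known even for a ventilated guard.
2. Manage growth by changing filters, adding mechanical cleaning if necessary. Establish the interval on site.
3. Before adopting any biocidal component, pass fresh site water through both the candidate inlet and an all-plastic one. Use replicates and realistic standing times, and cover the tidal salinity range.
4. Calculate percentage bias as 100 × (candidate/plastic − 1). Reject a component whose shortfall exceeds replicate scatter.
5. For copper components, repeat the comparison with nitrate in artificial seawater containing 8 mg/L glutathione, a thiol. Humic acid is not a substitute.
6. Once deployed, check the analyser against simultaneous bottle samples taken away from the inlet, and plot the differences against salinity.

The loss tends to increase in saltier water, so no single correction factor will repair an affected record.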